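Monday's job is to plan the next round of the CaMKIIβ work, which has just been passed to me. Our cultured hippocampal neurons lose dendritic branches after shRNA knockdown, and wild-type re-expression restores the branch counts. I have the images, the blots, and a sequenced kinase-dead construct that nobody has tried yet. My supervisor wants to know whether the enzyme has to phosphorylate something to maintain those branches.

Suppose I try that construct and it fails. I would be tempted to credit phosphorylation, but this protein also binds actin and other partners. The substitution might alter those contacts or the overall conformation while leaving a perfect band. Another ATP-pocket mutant could have the same problem.

So my main effort goes into independent ways of switching it off. I'll keep the kinase-dead construct and add substitutions in the regulatory segment that block calmodulin binding. I want single residues that touch calmodulin directly, avoiding those that hold the segment against the kinase domain. I'll also delete the kinase domain while keeping the actin-binding region and hub whole, because a fragment cut too short could fail uninformatively.

Next, I need an shRNA against the untranslated region so that my constructs escape it. I'll express them all at matched levels, with wild type and empty vector alongside.

I can't assume that the designs are inactive. I'll measure calcium-stimulated activity for each in cells lacking endogenous CaMKII activity, then in our neurons if I can distinguish it from that of the other isoforms.

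Then I'll put activity and branch rescue side by side, with a separate column for any other phenotype. A single verified inactive variant that restores branching argues that catalysis is unnecessary, however many others fail. If all the different routes fail, a requirement looks likelier, but I haven't proved it. If I end up with just one failing mutant, I must call the question open.

A calmodulin-binding mutant still has its active site, so any rescue needs a check for faint or selective phosphorylation. Fragment rescue in knockout neurons would convince me more. I'll say plainly if my case rests on one mutant assayed in another cell type, and I'll do co-immunoprecipitations before attributing any failure to lost partners.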